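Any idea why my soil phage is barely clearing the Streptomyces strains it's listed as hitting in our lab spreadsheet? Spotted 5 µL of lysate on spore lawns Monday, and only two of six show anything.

My best bet is that the lysate has lost titre, so only the most sensitive strains still respond. Spot tenfold dilutions on its original host, and if it's below about 10^8 PFU/mL, make a fresh plate lysate.

Check which strain the spreadsheet's stock was grown on, too. Switching hosts can sharply narrow the range, for example by changing protective DNA methylation. If yours differs, regrow on the earlier host and compare both stocks at equal titre.

If the titre and host check out, suspect the lawns, since phages need germinated spores and heavy growth hides clearing. Use about 10^6 to 10^7 spores per plate, pregerminated for 4 to 6 hours at 30 °C. Missing cations can also limit infection, so try nutrient agar with 0.5% glucose, 10 mM MgSO4 and 8 mM calcium nitrate. Read at 24 and 48 hours.

Should those four stay negative, ask how the spreadsheet was scored. Clearing by undiluted lysate doesn't prove infection, so trust individual plaques.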